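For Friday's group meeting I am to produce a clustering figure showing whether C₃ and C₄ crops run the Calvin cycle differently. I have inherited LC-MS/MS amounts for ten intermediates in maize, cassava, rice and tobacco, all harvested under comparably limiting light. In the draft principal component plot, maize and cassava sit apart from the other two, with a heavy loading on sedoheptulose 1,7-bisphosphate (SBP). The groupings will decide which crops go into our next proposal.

The two crops that stand apart are the ones where much of the SBP signal stays unlabelled in ¹³CO₂: roughly half in cassava and most in maize. I could be clustering on an inactive pool, or on some other molecule that passes for SBP even against standards.

My first task is therefore to repeat everything without SBP or its ratios. I'll do that per fresh weight, chlorophyll, protein and carbon share. Carbon share is amount times carbon number over the sum of those products, so SBP must leave the denominator too, or it will distort every other variable. Changing the normalisation alone would leave the unwanted signal in place.

On Friday I'll defend only groupings that appear both ways. Any that need SBP must wait for an hour-long ¹³CO₂ time course on our own genotypes. With the other intermediates well labelled, I would scale each SBP amount by the fraction carrying any label at the plateau, corrected for natural abundance, and cluster again. That estimate assumes complete turnover of the active pool, and factors from other plants may not transfer.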